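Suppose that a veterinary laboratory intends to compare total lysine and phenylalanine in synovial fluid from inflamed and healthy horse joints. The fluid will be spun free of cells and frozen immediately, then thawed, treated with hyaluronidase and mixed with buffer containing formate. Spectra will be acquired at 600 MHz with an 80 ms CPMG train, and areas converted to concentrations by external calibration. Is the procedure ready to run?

The familiar concern, that inflammatory cells will go on metabolising after collection, is met by prompt spinning and freezing.

Less conspicuous is that the macromolecules are silenced by the instrument while remaining in the sample. Small molecules continue to bind to them, and during each visit they tumble slowly and lose coherence quickly. A filter that discards fast-decaying signal therefore discards some of theirs too.

Synovial fluid contains albumin, and inflammation admits more. In plasma, this effect removes up to a third of the phenylalanine signal and up to half that of lysine. Its size in joint fluid has to be established, but the inflamed joints may well read disproportionately low, inviting a false conclusion that they consume more amino acids.

When exchange is fast, the surviving peak broadens in step with the loss, which allows the total to be estimated from the same spectrum. The laboratory should add well-shimmed, protein-free standards at the same buffer composition, temperature and apodization, and fit half-height widths in Hz. The shim term is the sample's formate width minus the standard's. Excess width is the metabolite's width in the sample, minus its standard width, minus the shim term. Each visible concentration is then multiplied by about 1 + 0.567 × excess width, so that 0.60 Hz turns 80 µM into 107 µM. Because that coefficient is empirical, several fluids from each group should first be checked against methanol extracts, with agreement within about 10% as the condition for proceeding.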